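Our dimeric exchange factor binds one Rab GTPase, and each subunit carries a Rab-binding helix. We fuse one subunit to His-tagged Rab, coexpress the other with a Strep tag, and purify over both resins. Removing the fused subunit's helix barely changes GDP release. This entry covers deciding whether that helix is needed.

Confirm that the mutant stays assembled before calling its helix dispensable.

1. Run every construct through size exclusion with multiangle light scattering under assay conditions. Losing Rab contacts can release the unfused subunit, even with the dimer interface untouched.
2. Look for free dimers and oversized assemblies. Released subunits pair into wild-type dimers that may supply the missing activity.
3. Assign roles only from single species of the correct mass, because other rates describe mixtures.
4. Titrate wild-type dimer into a complex lacking both helices, because dissociation alone does not prove rescue.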